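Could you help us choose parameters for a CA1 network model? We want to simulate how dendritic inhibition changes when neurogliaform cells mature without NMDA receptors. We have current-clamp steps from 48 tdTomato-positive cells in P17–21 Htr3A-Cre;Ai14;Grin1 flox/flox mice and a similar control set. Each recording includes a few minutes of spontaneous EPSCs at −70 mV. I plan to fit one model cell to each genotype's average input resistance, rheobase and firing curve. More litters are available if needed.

Before fitting, work out which cells lost receptor function. With Htr3A-Cre, expect only about one labeled cell in four to have no synaptic NMDA current and about one in two to retain a control-range NMDA/AMPA ratio. A model fitted to their average could carry half the true change. Older juveniles fare no better than young pups, and the near-complete loss obtained with Nkx2.1-Cre does not transfer to your driver.

1. Use the new litters for calibration. In each mutant and control cell, record spontaneous EPSCs under your original conditions. With GABA receptors blocked, measure the evoked AMPA peak at −70 mV. Block AMPA receptors, measure the NMDA peak at +50 mV with the stimulus unchanged, and divide NMDA by AMPA. Verify several with AP5.

2. Call cells affected if they fall below the lowest ratio in age- and lineage-matched controls, probably about 1. Check their absolute NMDA currents, since AMPA enlargement alone lowers the ratio.

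3. See whether spontaneous event rate predicts that classification. Rates above the control maximum, roughly 4 Hz, should pick out most affected juveniles. Evidence for that threshold is limited, so derive your own.

4. If the proxy holds, sort your 48 cells with it and plot each firing measure against rate. Do not then report event rate as a difference between these groups.

5. Top up the sample by dividing the number needed by the affected fraction. You may have about 24 affected cells, and each additional one costs around two recordings.

6. Compare escapers and reporter-negative neurogliaform cells from mutant slices with wild type. If both look normal while affected cells differ, the change is probably cell autonomous. If all shift, consider a network effect.

7. Fit affected and escaping cells separately. Use the affected parameters to simulate receptor hypofunction, noting that the proxy cannot certify nulls. To simulate your actual mice, mix both with unlabeled cells in their measured proportions.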